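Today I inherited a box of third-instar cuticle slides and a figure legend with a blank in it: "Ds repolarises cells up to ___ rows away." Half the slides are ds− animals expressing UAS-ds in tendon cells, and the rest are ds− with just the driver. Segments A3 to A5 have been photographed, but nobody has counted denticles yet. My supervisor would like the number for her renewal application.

If I simply enter the last row that differs, I could turn a one-cell range into two. Outlying denticles can shift even in animals with no Fat for Ds to bind. Nobody knows why, but I have to measure that shift before crediting anything to signalling.

So the box holds half an experiment. I will cross the identical driver and transgene into a matched ft− background and raise driver-only ft− animals alongside. Borrowing the ds− baseline would mix in differences between the mutants, especially in rows 2–4. Five larvae per genotype is my starting minimum.

On coded slides, each row gets anterior minus posterior denticles, divided by all denticles, sideways included. I will take the transgene's effect within each mutant, subtract the ft− effect from the ds− effect, and bootstrap over larvae.

Rows 0 and 6 count only if an excess toward the tendon survives and they follow rows 1 and 5. I must also verify cell outlines and that ft− neighbours show no clear turning. The legend should say I assumed comparable nonspecific effects.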